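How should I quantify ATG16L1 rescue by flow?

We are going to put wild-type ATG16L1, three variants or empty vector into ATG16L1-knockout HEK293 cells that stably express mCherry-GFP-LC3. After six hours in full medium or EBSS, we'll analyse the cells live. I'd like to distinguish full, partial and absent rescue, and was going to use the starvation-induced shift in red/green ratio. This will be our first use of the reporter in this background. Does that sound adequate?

That depends on whether red stays put in your cells. In MCF-7, six hours of starvation lowers mCherry nearly as much as GFP. Both losses depend largely on lysosomal acidification, with GFP presumably being quenched and mCherry then degraded. The ratio discards the shared part, and if your HEK293 cells do likewise, you will have very little range in which to recognise partial rescue. Experience is mixed across labs, so find out before testing the variants.

1. Take the wild-type rescue and set up full medium and EBSS for six hours, each with vehicle or 0.1 μM bafilomycin A1. Record mean GFP, mean mCherry and their ratio in live single cells.

2. If mCherry is unchanged, use your planned ratio, keeping an eye on both channels as you add variants. If mCherry falls enough to compress the ratio and bafilomycin blocks the fall, continue with the steps below. Switching to per-cell ratios would reduce expression noise but still remove the shared response.

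3. Allow for nonspecific fluorescence changes. One usable approach is to express mCherry-GFP without LC3 in the same knockout background, and give those cells every construct and treatment in parallel.

4. For each construct, reporter and colour, divide the EBSS mean by the matching full-medium mean. Call this A for the LC3 reporter and B for the reporter lacking LC3.

5. Calculate 1 − A/B, once for GFP and once for mCherry. Positive values mean that less signal remains after starvation, and negative values mean that more remains.

6. Repeat in independent experiments, including wild type and empty vector each time, and plot the two scores side by side.

Call rescue full when a variant's losses match wild type, absent when they match empty vector, and partial when they fall reproducibly in between.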